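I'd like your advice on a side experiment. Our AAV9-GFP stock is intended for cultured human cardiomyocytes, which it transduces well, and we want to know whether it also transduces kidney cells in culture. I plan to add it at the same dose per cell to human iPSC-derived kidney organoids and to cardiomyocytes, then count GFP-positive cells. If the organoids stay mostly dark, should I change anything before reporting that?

If you needed broad kidney labelling, I would suggest AAV6, which labels such organoids far better than AAV9 does. But your question concerns AAV9 itself, and swapping vectors would answer a different one. Run the cardiomyocytes in parallel to confirm that the stock is active, include untransduced controls, and count cells in co-stained sections at 72 hours and about a week. Weak labelling from a working stock is a valid result for this culture and dose, though it would not predict kidney uptake in animals. Keep AAV9 and report what you find.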